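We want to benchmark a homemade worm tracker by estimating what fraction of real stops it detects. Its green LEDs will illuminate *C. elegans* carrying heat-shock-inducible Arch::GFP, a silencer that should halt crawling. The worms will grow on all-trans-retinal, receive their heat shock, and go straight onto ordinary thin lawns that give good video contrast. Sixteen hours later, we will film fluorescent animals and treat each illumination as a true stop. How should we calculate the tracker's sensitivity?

Start from how a detection arises: the worm must stop, and the software must notice. Ignoring spontaneous pauses and false alarms, the detected fraction is d = p × s, where p is the fraction that really stop and s is sensitivity. Hence s = d/p.

Your plan assumes p = 1, but p depends on feeding after induction. Worms taken off retinal within 3 hours of heat shock show no light-induced paralysis, despite their earlier diet. GFP glows with or without retinal, so selecting fluorescent animals does not help. With p = 0, a perfect tracker and a broken one both give d = 0, and s cannot be recovered.

With continued feeding, p reaches about 0.9 by 12 hours, then falls over the second and third days. That fixes both the diet and the filming window, 12–24 hours. Since even 0.9 falls short of 1, the denominator should come from stops confirmed by eye.

Seed the recovery and filming plates with bacteria containing 500 µM retinal, film at 16 hours, and report the fraction of visually confirmed stops that the tracker detects.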